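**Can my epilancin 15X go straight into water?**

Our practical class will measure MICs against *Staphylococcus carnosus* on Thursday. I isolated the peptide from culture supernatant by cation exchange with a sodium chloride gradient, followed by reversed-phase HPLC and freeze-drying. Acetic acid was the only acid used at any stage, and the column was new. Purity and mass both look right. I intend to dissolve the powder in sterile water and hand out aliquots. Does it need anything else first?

No, you can go ahead. Epilancins need extra treatment when they have been exposed to trifluoroacetic acid, usually during HPLC. Trifluoroacetate then stays on the peptide and can make it seem much weaker, so you would lyophilize it from 2 mM HCl at least three times. Your preparation used only acetic acid, which means there is no trifluoroacetate to remove, and those rounds would just cost time and material. Dissolve the powder in sterile water, measure its concentration, and have the class test twofold dilutions from 20 to 0.01 µM.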